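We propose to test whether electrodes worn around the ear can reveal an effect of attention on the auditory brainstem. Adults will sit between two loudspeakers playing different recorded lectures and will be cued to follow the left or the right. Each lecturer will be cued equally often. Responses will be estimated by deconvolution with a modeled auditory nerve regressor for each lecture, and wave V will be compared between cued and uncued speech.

Every lecture segment will appear once cued and once uncued, from the same loudspeaker and against the same competitor, with order counterbalanced. Balancing lecturers alone would leave differences between passages confounded with attention.

The main analytic precaution concerns silences. With scalp electrodes and two resynthesized audiobooks in both ears, pauses of just half a second produce cortical responses that vary with attention. Deconvolution spreads these into a gradual displacement spanning zero lag, which can be misread as a wave V change. We will check whether our electrodes and lectures behave similarly.

Pauses will be detected in each lecture's source file and sorted by length. Unmasked EEG averages around them will determine the duration above which we mask. Samples falling within such a pause in either lecture will be set to zero without shortening the recording, and both estimates will use this masked signal.

We will inspect both waveforms at long negative lags. If a displacement persists, our first attempt will be to widen the mask over the response to resumed speech. Once the baselines agree, we will compare the 4–9 ms peaks and evaluate any null with Bayes factors.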